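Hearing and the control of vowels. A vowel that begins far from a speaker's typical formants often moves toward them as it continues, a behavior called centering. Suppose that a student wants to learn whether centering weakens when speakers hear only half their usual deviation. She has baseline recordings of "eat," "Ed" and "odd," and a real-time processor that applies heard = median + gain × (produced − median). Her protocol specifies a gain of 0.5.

The deviations she wants to halve are already small, perhaps comparable to the processor's own tracking and filtering errors. Those errors survive attenuation. Even gain 0 can leave roughly half the measured deviation, so 0.5 will probably do too little.

She should therefore pilot gain 0 first, recording both microphone and headphone signals. With an independent offline tracker, she averages each formant over 40–60% of the vowel and, separately, over 5–30%. She converts to cents, c = 1200 × log2(F / baseline median), using offline medians for each speaker, vowel and window. Trial distance is D = sqrt(c1² + c2²), and each speaker's delivered ratio is R = mean heard D / mean produced D.

Only if R falls clearly below 0.5 should she raise the gain. She should also inspect the tracks and confirm that gain 1 gives R near 1, since offsets and measurement error can inflate it. Evidence on the residual's size is narrow and does not cover intermediate gains, so her own audio must decide. Any change in centering is then interpreted against R.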